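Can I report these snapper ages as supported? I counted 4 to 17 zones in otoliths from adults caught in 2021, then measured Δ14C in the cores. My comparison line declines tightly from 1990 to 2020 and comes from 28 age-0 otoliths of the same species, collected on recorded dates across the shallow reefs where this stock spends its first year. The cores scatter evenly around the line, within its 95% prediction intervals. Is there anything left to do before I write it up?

Yes, you can read that agreement at face value and finish with the routine check for bias.

A match misleads when the reference sits above or below what local fish record, as a borrowed coral series can. A high line, for instance, makes undercounted ages look right. Your line comes from known-age otoliths of your own species, taken on its nursery reefs over years that cover your birth dates. It already measures what the cores should contain, so you have no offset to correct and no need for another reference.

Date each core as capture year − zone count + spawning time as a fraction of the year + half the period sampled, in years. Sum the squared residuals from your existing line, then repeat with every age shifted by one, two and three years in each direction. Given your even scatter, expect the minimum at zero. If it is there, report the counts as supported over the ages you sampled. Should a neighbouring shift nearly tie, add that a one-year bias cannot be excluded.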